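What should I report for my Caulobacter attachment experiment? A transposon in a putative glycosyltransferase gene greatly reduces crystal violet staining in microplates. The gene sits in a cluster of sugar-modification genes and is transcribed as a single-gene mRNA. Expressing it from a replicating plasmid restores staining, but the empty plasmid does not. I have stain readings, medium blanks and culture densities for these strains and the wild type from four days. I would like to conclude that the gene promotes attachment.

Your design supports that conclusion. The thing to consider with any rescued insertion mutant is whether other genes depend on the interrupted transcript. When they do, the insertion can silence them and the plasmid may restore them by recombining with the chromosome, which would give the cloned gene undeserved credit.

You say that this gene has its own single-gene mRNA. Its neighbours are therefore transcribed separately, however related their functions, and that concern largely disappears. You can analyse this as an ordinary complementation experiment with the data you already have.

1. Subtract each plate's medium blank from its crystal violet readings.
2. Compare culture densities to make sure that weak staining does not simply reflect poor growth. If they differ modestly, also show staining divided by blank-corrected density. Report any large growth defect separately, because a ratio will not fully correct for it.
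3. Average the replicate wells for each strain within each day. Provided you started fresh cultures each day, you have four biological replicates.
4. Plot those daily values for the wild type, mutant, empty-plasmid strain and complemented strain, with their means and spread.
5. Compare mutant with wild type to establish the defect, and complemented strain with empty-plasmid strain to establish rescue. Use an analysis of variance with day as a blocking factor, and give confidence intervals for both differences.
6. Describe the extent of recovery as (complemented − empty plasmid) / (wild type − empty plasmid), calculated for each day. A value near one indicates full rescue. Some departure from one is unsurprising, since plasmid expression rarely matches the native level.

If the differences hold after accounting for growth, write that disrupting the gene reduces attachment and that supplying it restores attachment. Keep the word "putative" for its enzyme activity, which this assay does not measure.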